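How much can a disabled system still do? In engineered E. coli, T7 promoters keep producing protein even when repressor is saturating, and the leak grows with the supply of polymerase. Possibly the polymerase slips in after DNA replication, before the repressor returns.

A weakened Toxoplasma strain that needs added uracil in culture can nevertheless multiply slowly in immunodeficient mice and kill them. It has not reverted, and probably lives on traces of uracil in the host. In each case, a label promises a complete stop that the biology doesn't deliver.

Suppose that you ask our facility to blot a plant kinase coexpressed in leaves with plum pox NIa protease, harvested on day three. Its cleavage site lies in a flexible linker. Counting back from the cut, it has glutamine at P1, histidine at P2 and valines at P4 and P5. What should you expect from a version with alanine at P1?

Your sample relies on a minimal alteration to give total inactivity. Whatever survives such an alteration can become conspicuous when the driving component is plentiful. Here the substitution corresponds to the repressor or the uracil requirement, and days of protease expression give any remaining cleavage time to show. Expect fragments of apparently normal size, possibly with more intact protein. You could wrongly decide that you had mutated the wrong site.

Unlike a leaky promoter, though, this mutant probably gains a new route. The protease favours valine at P4 and a small residue just after the cut. One residue upstream, your second valine and new alanine supply both.

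We recommend changing both P2 and P1 to alanine, then checking cuts shifted one or two residues each way. That design has protected one protein against turnip mosaic protease, but is unconfirmed for plum pox. Send us wild type and both mutants, tagged at each end, with active and inactive protease. We score resistance by the absence of fragments.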